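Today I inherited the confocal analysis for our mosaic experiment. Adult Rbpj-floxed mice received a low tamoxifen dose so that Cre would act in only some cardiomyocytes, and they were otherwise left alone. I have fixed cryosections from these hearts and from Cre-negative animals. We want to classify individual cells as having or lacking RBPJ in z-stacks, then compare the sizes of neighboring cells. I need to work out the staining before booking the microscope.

Every dark nucleus will be called a knockout, so undeleted cells must stain reliably. That makes the clone my first decision. T6709 tracks Notch activation in tissue and gives next to nothing in resting adult heart, even with RBPJ present. If I used it, I would put normal cells in the deleted group and blur any size difference. Raising the gain would not make those calls trustworthy.

1. I will order Cell Signaling's D10A4, a rabbit monoclonal that detects total RBPJ.
2. I will pair it with mouse anti-α-actinin for cell identity, wheat germ agglutinin for borders and DAPI for nuclei.
3. I will prepare pilot cryosections from both groups, with and without retrieval, and block them in 5% BSA.
4. The primaries will stay on overnight at 4°C, with D10A4 at 1:300. Should I add amplification, I will test dilutions toward 1:2,000.
5. Fluorescent secondaries will follow for one hour at room temperature.
6. I will keep the condition that most cleanly distinguishes negative mosaic nuclei from Cre-negative controls, then fix the imaging settings. Control signal should be mainly nuclear, with a little in the cytoplasm.
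7. I will score only cells whose nuclei lie within the stack, in fields where nearby non-myocytes are positive at the same depth.
8. I will estimate overall loss as 1 − (positive cardiomyocyte nuclear fraction in mosaics ÷ that fraction in controls), then compare cell sizes within each heart. If many control nuclei are negative, individual calls will have to wait for better staining.

What is known about these clones is qualitative and comes mostly from chromogenic work, and other groups have had mixed outcomes. My pilot will therefore include both antibodies on consecutive control sections, plus a borrowed infarct section to show that the T6709 aliquot works.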